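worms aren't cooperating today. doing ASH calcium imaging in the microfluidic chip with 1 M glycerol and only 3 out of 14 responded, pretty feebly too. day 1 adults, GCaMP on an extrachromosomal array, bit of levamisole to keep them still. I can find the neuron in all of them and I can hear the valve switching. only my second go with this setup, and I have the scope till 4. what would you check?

My best bet is that the glycerol isn't reaching the nose, since a clicking valve doesn't prove the streams are moving. Add a little fluorescein to the glycerol and watch a few switches with a worm loaded. Dye should cover the nose within a second and clear just as sharply. That takes ten minutes, and then I'd work through these in order.

- If the switch is slow or incomplete, look for bubbles, debris, pinched tubing or swapped lines. Flush, filter the solutions and rebalance the reservoir heights or pressures, as glycerol is more viscous than buffer.
- If the flow is good, check that the nose just protrudes into the stream. Small worms slide back, so pick adults that fit snugly.
- If dye reaches the nose, try a few worms without levamisole, since contraction can pull the nose back during a run. Use well fed animals and image within minutes of loading.
- If the signal jumps when the light comes on, that's ASH responding to blue light, which can mask the glycerol response. Turn it down and pre-expose for one to two minutes. Then record 10 seconds of baseline, 15 to 30 seconds of glycerol and 30 seconds of recovery, leaving a few minutes between trials. Make sure the worm sits in buffer during loading, or it may adapt before you start.
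- If it's still feeble, choose moderately bright worms without filled nuclei, and check the camera isn't saturating. If your promoter is sra-6, make sure you haven't picked ASI, which it also labels.

Make fresh glycerol while the chip flushes. For 1 M, use 0.92 g made up to 10 mL in your running buffer, weighed because it pipettes badly.

If you have nothing by 3, try 10 mM copper chloride in a phosphate-free buffer. A good response points to the glycerol or its line. No response despite good delivery points to the worms or imaging, so borrow a proven ASH strain for next time.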